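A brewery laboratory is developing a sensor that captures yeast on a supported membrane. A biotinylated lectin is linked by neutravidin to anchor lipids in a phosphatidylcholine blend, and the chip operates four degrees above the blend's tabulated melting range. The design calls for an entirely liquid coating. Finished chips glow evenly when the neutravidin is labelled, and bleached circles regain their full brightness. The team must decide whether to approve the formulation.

Question 1. Why do these observations leave the specification untested?

The tabulated range applies to lipid without protein. Binding neutravidin can apparently raise the end of melting by several degrees, enough to use up this margin. The resulting domains can be too small for fluorescence imaging, while the liquid between them still permits total recovery.

Question 2. Which measurements should the team make?

Above all, they should record atomic force images about 3 µm across at operating temperature, first without protein and then after an hour with the production dose. They should also bleach the chip and a fully liquid control sharing its support, anchor level, protein coverage and temperature. A short, uniform circular bleach gives D = 0.224w²/t, where w is the radius and t the half-time.

Question 3. What should they conclude if patches emerge and D is consistently a little lower?

The coating probably contains gel within continuous liquid, so they should choose a lower-melting blend and retest. Evidence for this effect comes from just one lipid pair and linker. Imaging the coated control and checking for reversible loss on warming will help exclude protein aggregates.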